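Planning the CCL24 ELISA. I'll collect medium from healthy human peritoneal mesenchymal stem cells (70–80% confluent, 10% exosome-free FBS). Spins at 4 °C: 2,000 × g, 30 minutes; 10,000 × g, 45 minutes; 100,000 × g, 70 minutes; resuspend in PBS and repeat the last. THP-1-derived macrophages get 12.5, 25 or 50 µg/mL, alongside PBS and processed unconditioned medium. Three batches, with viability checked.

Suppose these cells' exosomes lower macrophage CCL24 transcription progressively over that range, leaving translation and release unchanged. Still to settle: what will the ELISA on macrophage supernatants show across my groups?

Ultracentrifugation brings down some soluble protein with the vesicles, so any CCL24 from the stem cells could be carried into the assay. However, a chemokine this small barely sediments, and the PBS wash dilutes the leftover medium roughly a hundredfold or more, making it very unlikely to mask the response. Processed unconditioned medium covers serum carry-over.

With translation and release unchanged, less transcript means less secreted protein. Supernatant CCL24 should be highest, and similar, in the PBS and unconditioned-medium groups, then fall stepwise through 12.5, 25 and 50 µg/mL. With comparable viability, I expect that order in all three batches, although the percentage falls need not match the mRNA exactly.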